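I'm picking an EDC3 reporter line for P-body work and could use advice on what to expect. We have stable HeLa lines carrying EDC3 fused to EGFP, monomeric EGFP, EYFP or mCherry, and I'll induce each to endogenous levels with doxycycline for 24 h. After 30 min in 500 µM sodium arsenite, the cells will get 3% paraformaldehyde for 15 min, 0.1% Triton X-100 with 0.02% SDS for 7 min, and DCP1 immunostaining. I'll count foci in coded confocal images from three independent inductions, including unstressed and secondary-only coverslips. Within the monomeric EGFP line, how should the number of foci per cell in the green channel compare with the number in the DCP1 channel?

EDC3 and DCP1 are both core P-body components and associate within the decapping machinery. Arsenite at this dose generally increases P-body number in HeLa cells, and both proteins should concentrate in those bodies. It also induces stress granules, but neither protein is strongly enriched there, so these should not add a separate population to either channel.

One concern is that fixation and detergent could alter the foci or dim the tag. To separate the two counts, processing would have to remove the green signal from a substantial fraction of bodies while leaving DCP1 detectable, or do the reverse. Fifteen minutes in 3% paraformaldehyde crosslinks the proteins before they meet detergent, the SDS concentration is very low, and EGFP retains fluorescence well under these conditions. Any loss of whole bodies would affect both channels together. Differences in how the various tags survive could matter between lines, but do not enter this comparison within one line.

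Another concern is that the fusion could form its own assemblies without DCP1. Monomeric EGFP has little tendency to self-associate, and induction to endogenous levels should at most roughly double total EDC3 if the native protein remains. That might modestly change P-body size or number, but those bodies should still recruit DCP1. Differences in brightness and diffuse background are more likely to have a visible effect, by moving the smallest foci across the detection threshold in one channel.

The green and DCP1 counts should therefore be approximately equal in expressing cells, with most foci coinciding and the counts tracking each other from cell to cell. Both should rise after arsenite relative to unstressed coverslips. A rough expectation is agreement within 10 to 20%, with the discrepancies concentrated among faint foci. Monomeric EGFP is a sensible default for the reporter.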